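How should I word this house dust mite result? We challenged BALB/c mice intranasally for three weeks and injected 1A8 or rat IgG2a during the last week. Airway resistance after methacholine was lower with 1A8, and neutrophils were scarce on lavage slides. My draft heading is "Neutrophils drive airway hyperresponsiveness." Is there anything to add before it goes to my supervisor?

People usually confirm that neutrophils are gone and credit them, but that overlooks what else disappeared. In allergic lungs, many eosinophils can carry Ly6G and fall with 1A8. This varies by model, so compare absolute eosinophil numbers between your groups, gating CD11b-positive, Siglec-F-positive, CD11c-low cells without using Ly6G.

Preserved eosinophils support a neutrophil contribution. If they dropped, run anti-CCR3 against its own isotype, confirming at least equal eosinophil removal with neutrophils spared. Should resistance fall again, eosinophil loss could explain your finding. For now, write "Anti-Ly6G treatment reduces airway hyperresponsiveness."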